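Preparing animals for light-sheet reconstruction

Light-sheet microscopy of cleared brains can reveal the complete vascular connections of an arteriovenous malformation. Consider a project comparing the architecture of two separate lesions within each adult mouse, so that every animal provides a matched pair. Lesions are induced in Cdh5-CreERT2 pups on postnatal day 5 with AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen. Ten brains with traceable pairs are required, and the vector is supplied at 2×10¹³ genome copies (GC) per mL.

The decisive detail is that each adult needs only about two lesions. Ordinary vector doses are designed to transduce tissue widely, but a malformation can arise from a rare initiating event, and newborn endothelium may be particularly susceptible. A dose of 6×10¹⁰ GC can kill before weaning. Even 1×10⁹ GC yields close to sixty lesions and compromises survival.

1. Calculate the dose from the count. The mean number of lesions is approximately dose/(1.6×10⁷ GC), which places the starting point at 3×10⁷ GC per pup.

2. Calibrate the lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Record number, separation and survival at the intended imaging age. The proportionality has only slender support, and stated titres differ between facilities.

3. Prepare 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. For this stock, dilute 1:100, then 1:20, and add three parts of the result to seven parts diluent.

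4. Deliver 10 µL retro-orbitally to anaesthetised five-day-old pups. In the same session, inject 100 µg tamoxifen in corn oil subcutaneously. Give Cre-positive controls empty vector and tamoxifen.

5. Divide the required brains by the survival fraction and by the fraction with suitable lesions. With Poisson counts averaging 1.9, about 57% of brains hold two or more. Assuming 80% survival, 10/(0.80 × 0.57) gives twenty-two Cre-positive pups. Add a margin and revise both fractions after calibration.

6. Image the entire brain, because lesion positions are unpredictable and diameters may be just 300–500 µm. In a subset, verify feeding arteries and draining veins by latex infusion and clearing.

7. Reduce the dose at least tenfold if lesions number in the dozens or animals die near weaning. Examine the spleen and spinal cord for bleeding too.

Any change of injection age, capsid, promoter or mouse background requires fresh calibration. The reconstructed lesions reflect viral KRAS overexpression and may differ from human malformations.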